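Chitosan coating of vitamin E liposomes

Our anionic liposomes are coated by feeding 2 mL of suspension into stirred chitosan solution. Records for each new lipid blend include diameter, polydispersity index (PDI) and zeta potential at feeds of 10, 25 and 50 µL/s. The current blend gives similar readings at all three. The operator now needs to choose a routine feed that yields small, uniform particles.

Slow feeds can give matching readings because each permits similar aggregation. Vesicles that chitosan has already turned positive probably bind the negative ones still arriving.

1. Measure the uncoated liposomes, because growth must be judged against a baseline.
2. Feed them into vigorously stirred excess chitosan, so that polymer is available immediately.
3. Above all, compare replicates at 25 µL/s, at about 250 µL/s and as one rapid shot. Time equals volume divided by rate, so the first two last 80 and 8 seconds. Brief addition leaves oppositely charged vesicles less time to meet.
4. Adopt the feed with reproducibly lowest diameter and PDI, since zeta potential hardly reflects rate. Call rate unimportant only if the shot also fails to help.
5. If clumping continues, increase stirring or dilute the vesicles. Test less and more chitosan separately, because a shortage causes aggregation while a surplus can raise size or PDI.
6. Confirm by electron microscopy, which can reveal overlooked clusters.

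Support for rapid addition comes from a different polymer, so verify it for each blend.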